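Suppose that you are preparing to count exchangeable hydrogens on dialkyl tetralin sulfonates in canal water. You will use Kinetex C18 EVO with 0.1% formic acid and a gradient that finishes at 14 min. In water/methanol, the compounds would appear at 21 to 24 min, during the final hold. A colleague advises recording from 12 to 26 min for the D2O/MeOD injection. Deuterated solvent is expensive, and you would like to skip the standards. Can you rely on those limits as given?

No. They are a sensible start, but they have not been validated, as their origin shows.

Compounds eluting during a fast gradient usually move by a few tenths of a minute at most in deuterated eluents, so narrow windows serve them well. Long-tailed anionic surfactants in the hold, including yours, can come off this column up to about 10 min sooner and gather as sharp peaks near the gradient's finish. The window must therefore open before that point, and a 2 min margin gives 14 − 2 = 12 min. Some compounds in the hold stay put, so it must also extend past the last normal time, giving about 26 min.

Nothing in that reasoning predicts your actual shift. Isocratic elution might expose solvent differences that a gradient masks, or ionic impurities might be responsible, in which case the lot could matter.

Spend the solvent on dodecylbenzenesulfonate and a late neutral compound, run in both eluents with unscheduled full scan and a long hold. Trace their masses throughout, looking first at 14 to 17 min, and fix your limits from what you see.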